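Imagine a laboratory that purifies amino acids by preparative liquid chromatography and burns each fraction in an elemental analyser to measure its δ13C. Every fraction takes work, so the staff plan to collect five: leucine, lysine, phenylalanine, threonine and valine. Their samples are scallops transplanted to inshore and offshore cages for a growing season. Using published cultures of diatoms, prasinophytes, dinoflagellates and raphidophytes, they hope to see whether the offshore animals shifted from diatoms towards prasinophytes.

Which fraction would you tell them to add? It should be isoleucine. Five out of six sounds adequate, but on these particular five, diatoms and prasinophytes overlap. That overlap lies in the reference cultures, so no instrument will cure it, however precisely it measures the scallops. A real dietary shift could go unseen. If five fractions are the limit, they should give up lysine, since the four groups remain distinct without it.

They can test this before collecting anything, and they should, because the evidence comes from just one culture library. Take three versions of the reference table: all six amino acids, all but lysine, and all but isoleucine. Within each version, subtract every sample's mean from its values, discard one centred column, and run a linear discriminant analysis with leave-one-out validation. Count the confusions between diatoms and prasinophytes specifically, since a respectable total score can conceal them.

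Then measure a panel that works, centre the scallops over that same panel, and check that they fall near the cultures before interpreting their labels.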